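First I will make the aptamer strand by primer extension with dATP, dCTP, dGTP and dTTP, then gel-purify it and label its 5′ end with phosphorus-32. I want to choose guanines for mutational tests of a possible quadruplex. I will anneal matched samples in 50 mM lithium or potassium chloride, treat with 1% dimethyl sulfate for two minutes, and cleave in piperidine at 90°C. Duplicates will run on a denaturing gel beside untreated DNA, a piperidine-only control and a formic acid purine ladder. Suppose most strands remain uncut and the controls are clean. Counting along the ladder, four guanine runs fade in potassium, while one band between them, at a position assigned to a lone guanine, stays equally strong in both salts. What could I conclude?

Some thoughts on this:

Dimethyl sulfate methylates guanine at N7, and piperidine then breaks the strand at that position. In a guanine quartet, N7 accepts a hydrogen bond and is shielded. Potassium stabilises stacked quartets much better than lithium does, so fading of four runs in potassium at equal ionic strength is the expected signature of a quadruplex.

This reading depends on the bases having ordinary chemistry. An analogue could resist methylation or break in piperidine regardless of folding, but this strand is extended with the four natural nucleotides. The clean untreated and piperidine-only lanes also exclude existing nicks, truncated products and alkali-labile damage as the source of the persistent band.

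Uneven reaction or loading could imitate protection, and excessive cutting would favour short labelled fragments. However, most strands remain intact, so few have been hit more than once. A general loss of reactivity or material in the potassium lanes would also weaken the lone band, yet it stays equally strong between the fading runs and serves as an internal reference.

The band could in principle be misassigned, because formic acid marks both purines and dimethyl sulfate also reacts with adenine. Adenine gives only faint bands under this cleavage treatment, however, and the ladder can be matched to the known sequence. Its fragments carry the same label and the same kind of ends, so they migrate in register with the samples. A strong band at the expected position is therefore very likely to be that guanine.

The pattern would support, with good confidence, a potassium-dependent quadruplex whose quartets draw on the four protected runs. The lone guanine has an exposed N7 in both salts and most likely lies in a loop outside the quartets, although the footprint does not establish topology or whether that base contacts the aptamer's target. Proceed as intended, choosing protected guanines for mutations expected to disrupt the fold and the lone guanine as a comparison expected to preserve it.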